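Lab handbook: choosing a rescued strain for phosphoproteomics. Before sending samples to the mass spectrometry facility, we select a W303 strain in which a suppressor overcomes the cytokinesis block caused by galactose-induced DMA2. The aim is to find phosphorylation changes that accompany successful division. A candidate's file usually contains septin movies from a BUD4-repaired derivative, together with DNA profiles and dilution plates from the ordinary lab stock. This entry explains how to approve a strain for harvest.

Approve a strain only on evidence from its own BUD4 genotype. W303's Bud4 is truncated, and repairing it stabilizes split septin rings but can also alter suppression. With TEM1-Q79L, both versions clear septins and proliferate, yet only the truncated version recovers division by cytometry. A mixed file could lead you to harvest undivided cells as your rescued sample.

1. Assemble control, defect, suppressor and defect plus suppressor strains with each allele. These eight strains separate the suppressor's effect from the repair's.
2. Use the native truncation, never a deletion. Deleting BUD4 itself permits septin clearance in most DMA2-overexpressing cells.
3. Give all strains the same markers, such as Shs1-mCherry and Myo1-GFP, so tags cannot explain differences.
4. Run cytometry on all eight. Add galactose 30 minutes before G1 release and sample into the second cycle. Returning 1C indicates division, while accumulating 4C indicates replication without separation.
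5. Spot all eight, and include uninduced cultures, since full-length Bud4 can harm some strains before induction. Colonies take days and cannot establish timely division.
6. Film the four repaired strains about every two minutes, because splitting normally leads constriction by only four to five minutes. Also film at least the truncated defect and suppressed strains to check their clearance.
7. Call each collar split, cleared or persistent, since rescued cells often lose septins without making two rings. Score constriction independently, and use rebudding to distinguish failed cytokinesis from mitotic arrest.
8. Confirm the unsuppressed defect in each background, combine its readouts, and then compare backgrounds. Constriction without returning 1C suggests a septation or separation problem.
9. Record which steps each allele allows, and harvest a genotype that completes division, with matching controls.

Repeat this for each suppressor, since Cdc14 tethered to spindle pole bodies rescues division even with repaired BUD4. The mechanism is unknown, and the evidence covers only W303 with weakened mitotic exit signaling.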